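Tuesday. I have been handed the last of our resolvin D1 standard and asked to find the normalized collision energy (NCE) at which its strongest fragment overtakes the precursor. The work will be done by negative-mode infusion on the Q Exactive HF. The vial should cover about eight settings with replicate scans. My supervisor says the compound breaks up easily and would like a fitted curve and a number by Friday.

My instinct is to pack settings just above 10. But mediator spectra on the HF often stay nearly constant up to about 18, so I could empty the vial measuring one spectrum repeatedly. A floor on the applied energy might explain that, though the cause is unsettled. Being fragile does not guarantee an exemption.

I will therefore start with replicates at 10, 18 and 20, dividing each ion by its scan's summed intensity. If only 20 differs, the remainder goes to 22, 24, 27, 32 and 40. If all three agree within scatter, I need to look higher for the edge. If 10 and 18 disagree, lower points are worth having after all.

I will fit each ion without the points below the edge and inspect residuals at both ends. A four-parameter curve needs at least five distinct energies, counting the entire plateau once.

Friday's number may not be obtainable. If the fragment already beats the precursor on the plateau, I will write "crossover unresolved", because extending the curves downward would give a value that nothing measured supports.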